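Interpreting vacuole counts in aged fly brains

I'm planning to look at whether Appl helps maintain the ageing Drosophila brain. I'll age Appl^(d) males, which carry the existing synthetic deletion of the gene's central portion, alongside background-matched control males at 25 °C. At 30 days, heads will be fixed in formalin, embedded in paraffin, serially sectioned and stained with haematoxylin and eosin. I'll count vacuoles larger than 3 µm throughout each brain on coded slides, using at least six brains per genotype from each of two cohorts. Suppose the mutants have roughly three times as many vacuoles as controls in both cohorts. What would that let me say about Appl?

Let's list what separates the two sets of heads besides Appl. First comes the deletion itself: could it remove a neighbour that the brain needs? Appl lies near the tip of the X, close to the neural genes elav and vnd, and males have no second copy to compensate. But this lesion removes the gene's central portion, so it isn't a broad deficiency running through the region. Those neighbours are also essential, whereas these males are viable and fertile. We would need a subtle regulatory effect, or a tightly linked variant that escaped background matching, strong enough to triple vacuoles on its own. That is possible, but much less likely than an effect of losing the neuronal protein we know is disrupted.

Next we ask whether processing errors really cancel. Formalin and paraffin can leave shrinkage spaces, and a large hole can appear in several consecutive sections. If both genotypes are processed together, a shared artefact adds to both counts and pulls the ratio towards one. Larger mutant holes could inflate the count if scored repeatedly, so we follow each through the series and count it once. Even then, larger holes would mean more damage, and a chance bad batch is unlikely to give the same threefold excess in two cohorts.

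Finally, we have only one age. We can't tell whether the holes accumulated during adulthood or were present at eclosion, and the gene is missing throughout development. That limits what we say about timing without undermining the difference.

We could therefore say that Appl-deficient males have about three times as much vacuolation at 30 days, supporting a role for Appl in preserving brain integrity. Young flies would show whether the damage is progressive, and rescue with an Appl transgene would secure the attribution. Claiming a specifically adult requirement would take adult-restricted knockdown or rescue.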